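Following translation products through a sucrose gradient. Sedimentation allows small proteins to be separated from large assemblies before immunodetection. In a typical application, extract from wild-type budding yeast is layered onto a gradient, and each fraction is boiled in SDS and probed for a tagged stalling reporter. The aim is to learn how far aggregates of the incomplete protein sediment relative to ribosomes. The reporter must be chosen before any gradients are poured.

Begin by selecting a carrier protein that still accumulates once its lysines are gone. The HA-tagged Protein A ZZ domain meets this requirement. Replace each lysine with arginine using yeast-preferred codons, keep the junctions lysine-free, and attach a hammerhead ribozyme and in-frame GFP without an intervening stop. Test the carrier by inserting a stop before the ribozyme: versions with and without lysines should be about equally abundant.

Simply stripping lysines from a GFP reporter with rare arginine codons is unreliable. The chain escapes Ltn1-mediated ubiquitylation and receives Rqc2's alanine-threonine tails, yet lysine-free GFP is scarce and its aggregates are generally invisible in plain extracts. Spreading that extract over many fractions can produce blank lanes that are mistaken for evidence of solubility.

Preclear at about 1,000 g for five minutes, since a 16,000 g spin removes aggregates. Blot the input, including the stacking gel, and require a slow smear that depends on RQC2 before fractionating. Keep ZZ and the ribozyme together, as the evidence is qualitative and their separate contributions are unknown.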